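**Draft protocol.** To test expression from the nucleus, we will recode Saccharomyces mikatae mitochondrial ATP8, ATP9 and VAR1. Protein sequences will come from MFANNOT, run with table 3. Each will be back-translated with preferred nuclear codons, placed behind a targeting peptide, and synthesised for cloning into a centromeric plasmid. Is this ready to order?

**Comments.** The design trusts one parameter both to decode each gene and to delimit it. A correct decoding rule can bring an overly broad definition of a beginning, so that adjacent sequence is swept into the product.

MFANNOT does this under table 3 by accepting AUA, which is frequent in AT-rich flanks but unproven as a yeast mitochondrial initiator. Any false extension would be built in behind your targeting peptide, and a failed construct might be blamed on import. Boundaries and translation need different tables, so before ordering:

1. Run MFANNOT with `-g 4`, keeping the coordinates and discarding the proteins.
2. Extract the coding sequences and translate them with table 3, so that CUN gives threonine and internal AUA gives methionine.
3. Confirm AUG starts and compare N-termini with curated homologs.
4. Back-translate those verified proteins for synthesis.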